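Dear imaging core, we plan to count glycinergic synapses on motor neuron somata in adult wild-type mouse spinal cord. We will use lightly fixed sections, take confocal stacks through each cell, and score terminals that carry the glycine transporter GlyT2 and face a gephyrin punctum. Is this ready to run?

Your count hangs on one obligatory marker, which causes losses whenever some real cases lack it. Similarly, demanding large currents would probably discard valid recordings from small tumour immune cells.

On neocortical pyramidal somata, 20–35% of inhibitory synapses can lack detectable gephyrin. Reports vary, so people counting those should check against GABA-A receptor staining and score gephyrin separately.

That loss requires synapses that can hold their receptors with little gephyrin. Yours are spinal and glycinergic, the textbook case in which gephyrin itself anchors the receptor cluster. Your marker therefore follows the structure you want to count. Go ahead with GlyT2 and gephyrin, keep acquisition settings constant, and report the pairs per soma.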